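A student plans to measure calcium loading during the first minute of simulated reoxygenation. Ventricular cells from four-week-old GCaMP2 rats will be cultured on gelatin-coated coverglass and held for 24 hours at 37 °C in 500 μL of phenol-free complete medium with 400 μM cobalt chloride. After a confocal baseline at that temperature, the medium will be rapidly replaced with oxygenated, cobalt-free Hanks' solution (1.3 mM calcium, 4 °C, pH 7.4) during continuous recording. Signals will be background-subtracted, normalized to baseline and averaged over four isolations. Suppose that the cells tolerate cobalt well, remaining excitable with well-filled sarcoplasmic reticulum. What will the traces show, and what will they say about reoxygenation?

The replacement solution is at 4 °C, while the cells are at 37 °C. Cooling cardiac myocytes this abruptly is the classic way to provoke a rapid cooling contracture. Cold favours prolonged opening of ryanodine receptors, releasing stored calcium, while slowing its removal by SERCA and sodium–calcium exchange.

A gentle exchange with warm, matched solution might cause only a small disturbance. Here, nearly all of a small volume is replaced, the cells cool within seconds, and their sarcoplasmic reticulum is well filled. The release should therefore be large and occupy the very minute being measured.

The traces should show an abrupt fluorescence rise, probably with cell shortening and loss of beating, followed by a sustained or slowly declining signal that recovers as the dish warms. Temperature effects on GCaMP2 and focus will also distort the amplitude. Normalizing and averaging four isolations will preserve the artefact, because every dish receives the same shock.

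These traces will say essentially nothing about reoxygenation. Indeed, cobalt mimics some hypoxic signalling by stabilizing HIF without removing oxygen, so its washout is not a true return of oxygen.

The student should exchange solutions gently at 37 °C and include untreated cells given the same exchange. Cold Hanks' on untreated cells should reproduce the rise. To study reoxygenation itself, the cells need real hypoxia followed by warm, oxygenated solution of otherwise identical composition.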